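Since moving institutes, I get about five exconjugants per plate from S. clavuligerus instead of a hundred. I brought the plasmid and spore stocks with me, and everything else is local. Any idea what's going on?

My best bet is the mating medium, since flour, agar and water differ between institutes even when the recipe is identical. These are the causes I would consider, in order:

- Local ingredients may support poorer transfer. Match your old brands, soy flour fat content and tap or purified water, and add 10 mM magnesium chloride after autoclaving. Dry the plates well.
- The local donor may be different or in poor condition. Confirm it is ET12567/pUZ8002, if that is what you used, take a fresh transformant, harvest at an OD600 of 0.4 to 0.6 and wash twice.
- Temperatures may be too high, which S. clavuligerus tolerates badly. Check that the incubator really holds 26 to 28 °C, and try omitting any heat shock.
- The overlay may be harsher. Remake the stocks and match your old plate volume, since thinner plates raise the final concentration.
- The spores may have suffered in transit. Do a viable count and grow a fresh stock if it has dropped.

The quickest test is to get plates and the donor from your old lab, then try both donors on both sets of plates with one spore aliquot. If all four combinations are poor, look at temperature, overlay and spores. Meanwhile, five per plate is enough for routine integrations, so pour extra plates and keep going.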